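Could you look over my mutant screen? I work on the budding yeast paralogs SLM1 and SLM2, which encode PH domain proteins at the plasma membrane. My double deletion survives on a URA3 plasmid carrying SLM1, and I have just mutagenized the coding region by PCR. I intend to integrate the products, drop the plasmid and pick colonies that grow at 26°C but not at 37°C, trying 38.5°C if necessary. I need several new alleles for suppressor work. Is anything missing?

The most valuable addition is a set of plates at 35°C. In another PH domain protein, Boi1, certain mutations prevent growth at 35°C while allowing it at 37°C, perhaps because the hotter cells accumulate PI(4,5)P2. Your screen would pass over that class, and 38.5°C might too. I cannot say whether Slm1 behaves this way, so keep 37°C as well.

1. Start with a centromeric library. Integration works for some genes, but the boi1 alleles emerged only from plasmids.
2. Evict the URA3 plasmid on 5-FOA at 26°C.
3. Replica plate to 26°C, 35°C and 37°C, plus 33°C if there is room. Check each shelf with a thermometer and read the plates on day two.
4. Save every colony that is healthy at 26°C and fails anywhere above it, including those that rebound.
5. Assign restrictive temperatures from dilution series against the parent.
6. Verify wild-type rescue, sequence, remake the mutations in the same vector and profile them again.
7. Select suppressors at each allele's confirmed temperature, with empty vector alongside to expose incubator drift.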